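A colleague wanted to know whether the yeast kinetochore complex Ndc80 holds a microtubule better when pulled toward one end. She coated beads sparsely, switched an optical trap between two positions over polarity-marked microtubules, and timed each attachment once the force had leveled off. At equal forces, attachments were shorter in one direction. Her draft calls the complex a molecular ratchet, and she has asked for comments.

The ratchet claim needs another measurement. Switching the trap can load a bond at thousands of piconewtons per second, and equal final forces do not guarantee equivalent bonds afterward. Jumps can produce a directional difference that vanishes under gentle loading. The evidence comes from one dynein fragment, and the loading spike is only a suspected cause, so she should test Ndc80 directly.

Using the same preparation, she should park the trap and sweep the stage back and forth, with stiffness times speed near 5–6 pN/s. Only attachments that start at zero force count. For each direction, the detachment rate is k(F) = r(F)p(F)/S(F), where p is the rupture-force probability density and S is the fraction still bound at force F. The loading rate r comes from line fits to the final 200 ms before rupture, because compliance lowers it.

She should then overlay ramp and jump rates for each direction, with bootstrap intervals, and confirm that her ramps detect the known asymmetry of nucleotide-free dynein motor domain. If the protocols agree, her lifetimes stand. Otherwise, the draft must describe the asymmetry as protocol dependent.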